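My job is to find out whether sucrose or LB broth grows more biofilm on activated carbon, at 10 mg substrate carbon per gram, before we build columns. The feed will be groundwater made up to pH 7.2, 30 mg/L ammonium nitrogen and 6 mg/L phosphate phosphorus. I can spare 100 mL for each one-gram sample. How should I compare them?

Flasks are the obvious choice, though they replace a continuous supply with a single portion. If that portion runs out of something essential, an incomplete food looks worse than it is. This is probably why sucrose loses to LB in flasks of poor groundwater yet wins under flow.

That requires a shortage, so I'll add up the supply. Each flask holds 3 mg nitrogen and 0.6 mg phosphorus, over twice the estimated demand of 1.2 and 0.26 mg. There is no shortage for flow to relieve.

Ordinary flasks will do. I'll preload for 24 hours, rinse, shake in the feed and count attached cells around day eight. I expect sucrose to lead.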